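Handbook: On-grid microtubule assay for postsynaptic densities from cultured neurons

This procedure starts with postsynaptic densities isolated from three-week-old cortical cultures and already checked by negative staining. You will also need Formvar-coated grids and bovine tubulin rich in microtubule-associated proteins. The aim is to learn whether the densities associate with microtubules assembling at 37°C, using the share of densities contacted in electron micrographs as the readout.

1. Let the sample adsorb for 10–15 minutes on ice, which limits degradation.

2. Cover free film with 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, plus 1:100 protease inhibitor cocktail, for 10 minutes on ice. Follow with 5% bovine serum albumin in the same saline for 3 minutes on ice.

3. Exchange into assembly buffer by rinsing in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.

4. **Repeat the serum block, with inhibitors, at 37°C for 15 minutes.** This step matters most. Without it, microtubules can cling to the warm film and create false contacts. Warming may uncover binding sites, and buffer alone cannot fill them. Rinse briefly to remove loose serum.

5. Place grids on cold tubulin (2 mg/mL, with 1 mM GTP and 5% glycerol), then incubate in a humid 37°C chamber for about 5 minutes. Longer assembly obscures contacts.

6. Preserve the contacts with 1% glutaraldehyde for 5 minutes at room temperature, then rinse and negatively stain.

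7. Verify step 4, whose support is mostly qualitative, by counting microtubules per random field on sample-free grids. Unblocked grids demonstrate polymerization, cold-blocked grids show what the cold treatment misses, and fully blocked grids should be close to bare. Otherwise, prolong step 4 and check again. Revalidate if you change films.

8. Examine tubulin by itself for mesh-like particles that mimic densities, and use their sizes to choose a counting cutoff, initially about 200 nm. Examine densities with GTP alone too, because it can damage them.

9. Calculate the contacted fraction for densities and for identically blocked latex beads of comparable size, since blocking never removes all background. Report a clear excess over beads as evidence of association. The assay cannot tell whether densities captured or nucleated the microtubules.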